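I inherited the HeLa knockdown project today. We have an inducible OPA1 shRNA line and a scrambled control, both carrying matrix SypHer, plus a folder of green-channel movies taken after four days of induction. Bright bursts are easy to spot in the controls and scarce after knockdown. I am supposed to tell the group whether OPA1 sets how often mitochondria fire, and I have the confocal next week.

Above all, I need to record TMRM alongside SypHer and let TMRM define the events. Each green burst is an alkalinization in response to a transient depolarization. If knockdown removes that response, the mitochondria could fire normally and look silent. The old movies cannot tell me, because flash rate equals depolarization rate times the fraction that flash.

I will start at 4 nM TMRM, hold the stage at 37°C, and acquire the 488 and 561 nm channels concurrently at one frame per second or faster.

With the green channel hidden, I will mark sudden TMRM losses that recover. There is no standard cutoff, so mine will come from baseline noise. A stretch of network that dims together gets one mark.

Only then will I open SypHer, verify that each region stayed in focus, and score it as coupled if it brightens beyond noise within about a frame of the drop. I expect a peak near two seconds and a duration near eight. Voltage can recover later, so only the onsets must agree.

Each cell gets two numbers: drops per minute, and coupled drops divided by all drops. A cell with no drops gets zero for the first and no value for the second. I want 60–200 drops per condition from three or more inductions. I will compare the numbers separately, since the first reflects initiation and the second the pH response.

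Not every lab sees the same relationship, so I must check that my untreated controls couple at around 90% or better. Both lines need polarized mitochondria and enough range in both probes. I will also check cell health, as early apoptotic stress weakens coupling, and remeasure both numbers with shRNA-resistant OPA1, accepting that rescue may be partial. Even if coupling is low, I cannot blame fragmentation, because cells unable to fuse their mitochondria can still flash.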